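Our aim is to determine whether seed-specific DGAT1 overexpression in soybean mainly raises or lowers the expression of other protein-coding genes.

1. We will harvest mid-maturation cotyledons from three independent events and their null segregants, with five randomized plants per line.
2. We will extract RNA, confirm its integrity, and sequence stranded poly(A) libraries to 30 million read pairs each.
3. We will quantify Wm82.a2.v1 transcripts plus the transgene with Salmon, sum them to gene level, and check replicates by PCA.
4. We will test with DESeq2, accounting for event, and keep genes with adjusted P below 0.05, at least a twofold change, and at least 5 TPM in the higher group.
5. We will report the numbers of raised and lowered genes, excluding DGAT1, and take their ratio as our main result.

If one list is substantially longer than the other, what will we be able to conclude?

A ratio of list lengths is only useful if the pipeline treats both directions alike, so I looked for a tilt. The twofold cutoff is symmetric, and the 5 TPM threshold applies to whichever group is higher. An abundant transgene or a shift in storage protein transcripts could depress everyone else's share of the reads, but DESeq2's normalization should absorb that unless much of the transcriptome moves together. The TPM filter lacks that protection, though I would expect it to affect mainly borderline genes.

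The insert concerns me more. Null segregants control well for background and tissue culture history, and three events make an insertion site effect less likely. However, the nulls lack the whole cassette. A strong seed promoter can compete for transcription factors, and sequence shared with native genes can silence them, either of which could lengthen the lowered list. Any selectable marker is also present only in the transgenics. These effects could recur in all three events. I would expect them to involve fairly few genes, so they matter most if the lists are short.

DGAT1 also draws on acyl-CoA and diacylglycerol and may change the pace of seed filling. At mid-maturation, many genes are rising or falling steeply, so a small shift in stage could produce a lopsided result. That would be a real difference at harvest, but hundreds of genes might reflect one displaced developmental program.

Before giving an imbalance any biological reading, however, I would ask what the entries on the lists actually are. Limited experimental evidence indicates something the plan would not reveal: that dozens of the supposed genes in Wm82.a2 are ribosomal DNA segments. They pick up the rRNA left after poly(A) selection. When that residue differs between groups, they can all appear significant, abundant and changed in one direction, and normalizing to the typical gene will not remove the difference.

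As written, then, the ratio could mislead you. I would search the transcript models against rRNA sequences, set the matches aside before testing, and report them separately from the raised and lowered genes. I would also record seed weight at harvest to judge whether the groups differ in stage.

If one list is still much longer, you can conclude that the construct, including its promoter and any marker, mainly shifts protein-coding expression that way among genes passing your thresholds. That would include indirect and developmental responses.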